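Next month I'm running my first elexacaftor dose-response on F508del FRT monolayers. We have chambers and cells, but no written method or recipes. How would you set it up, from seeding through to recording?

I'd treat for 24 hours with elexacaftor on a fixed tezacaftor background, then record under a chloride gradient.

1. Grow cells in Coon's modified F-12 with 5 to 10% FBS, 2 mM glutamine and your line's selection antibiotic.
2. Seed about 300,000 cells/cm² on inserts. Feed both sides every other day for about a week, aiming above 1,000 Ω·cm².
3. Treat both sides at 37°C with half-log steps from 1 nM to 10 µM elexacaftor plus 3 µM tezacaftor, in triplicate. Include vehicle and tezacaftor-only controls, matching DMSO at 0.2% or less. Omit tezacaftor if you want elexacaftor's potency alone.
4. Make basolateral buffer containing (mM) 120 NaCl, 25 NaHCO₃, 3.3 KH₂PO₄, 0.8 K₂HPO₄, 1.2 CaCl₂, 1.2 MgCl₂ and 10 glucose. Apically, replace NaCl with sodium gluconate and raise calcium to 4 mM. Keep the phosphate and apical sodium if you adapt this recipe. Corrected F508del current can read low without them, probably because sodium-coupled phosphate uptake helps the channel open. Use separate calcium and phosphate stocks. Gas with 95% O₂/5% CO₂ at 37°C, then confirm pH 7.4 and no precipitate.
5. Using 3 M KCl agar bridges, correct electrode offset and fluid resistance, then mount, clamp to 0 mV and equilibrate for 15 minutes.
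6. Add 10 µM forskolin bilaterally, then apical 1 µM ivacaftor and 10 to 20 µM CFTRinh-172, waiting for each plateau.

Fit inhibitor-sensitive current per cm² against log dose across three independent passages. Pilot vehicle and top dose first, and wash chambers thoroughly, because ivacaftor sticks to plastic and carries over.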